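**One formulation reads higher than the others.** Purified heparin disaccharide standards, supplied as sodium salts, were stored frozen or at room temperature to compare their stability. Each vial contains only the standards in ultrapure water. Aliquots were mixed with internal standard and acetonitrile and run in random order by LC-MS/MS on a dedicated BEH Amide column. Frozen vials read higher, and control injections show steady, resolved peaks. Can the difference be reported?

Blaming the column would discard a valid storage effect. Inflated readings are a concern when calcium-containing enzyme digests are injected onto BEH Amide, where limited evidence suggests that separation fades and isomers overlap unless EDTA is added after digestion. These vials hold only sodium salts in pure water, so neither digestion buffer nor specimen supplies calcium. The steady controls also show that separation held. Continue without EDTA. Calculate concentrations from the usual calibration, divide the room-temperature mean by the frozen mean, and report that recovery with its uncertainty.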